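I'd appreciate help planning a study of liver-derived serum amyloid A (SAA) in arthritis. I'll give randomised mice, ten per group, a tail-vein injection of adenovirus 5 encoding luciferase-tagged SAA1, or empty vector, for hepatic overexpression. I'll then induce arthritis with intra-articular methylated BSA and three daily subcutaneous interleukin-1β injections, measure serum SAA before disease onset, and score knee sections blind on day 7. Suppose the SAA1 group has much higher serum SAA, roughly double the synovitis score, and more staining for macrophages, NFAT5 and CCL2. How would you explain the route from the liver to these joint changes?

The route depends first on where the SAA is made. Virus reaching the knee could produce SAA1 locally, but it would need to rival the supply from a heavily transduced liver. Intravenous adenovirus 5 is cleared from mouse blood within minutes, largely by Kupffer cells, and expression is overwhelmingly in hepatocytes. The knee needle and IL-1β make synovial vessels leaky only afterwards, which admits circulating protein when little infectious virus remains. Joint transduction is therefore an unlikely explanation, and luciferase activity in an inflamed knee could simply reflect delivered fusion protein.

The other materials also have effects of their own. The capsid provokes an acute-phase response, IL-1β induces endogenous SAA, and methylated BSA is retained in the joint as an antigen, but both groups receive all three. Higher serum SAA before onset shows that the difference precedes the arthritis. Only luciferase is unmatched. It is bulky and foreign, so it could alter SAA's binding to HDL or add hepatic inflammation. However, impaired SAA function would tend to shrink the effect, and one extra antigen among many shared viral ones is unlikely to double synovitis in a distant knee.

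The likeliest explanation is thus a remote action of liver-derived SAA1. Hepatocytes secrete it into blood, where it travels mostly on HDL and enters the synovium through permeable vessels. There, SAA released from HDL can stimulate macrophages through receptors including TLR2 and TLR4, raising NFAT5 expression and activity. NFAT5, alongside NF-κB, promotes CCL2 production, which recruits CCR2-positive monocytes. These become further SAA-responsive macrophages, amplifying the arthritis initiated by methylated BSA and IL-1β. The experiment supports hepatic SAA1 worsening synovitis, while the intracellular sequence remains an inference, since more macrophages alone would increase both stains. Loss of the effect after myeloid NFAT5 deletion would establish that step's necessity.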